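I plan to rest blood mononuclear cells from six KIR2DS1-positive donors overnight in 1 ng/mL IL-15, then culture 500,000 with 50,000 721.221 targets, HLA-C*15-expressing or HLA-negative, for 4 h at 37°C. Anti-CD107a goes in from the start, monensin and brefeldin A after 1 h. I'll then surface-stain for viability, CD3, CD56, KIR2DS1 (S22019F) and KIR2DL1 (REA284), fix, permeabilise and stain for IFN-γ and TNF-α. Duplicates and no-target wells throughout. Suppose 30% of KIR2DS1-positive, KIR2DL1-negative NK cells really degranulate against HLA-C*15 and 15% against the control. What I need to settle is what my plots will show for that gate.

My gate is drawn after stimulation, so I need responding cells to remain recognisable. HLA-C*15 carries the C2 epitope and can engage KIR2DS1. Could that stop S22019F from binding? KIR2DS1 binds HLA-C weakly and dissociates quickly, and the ligand sits on another cell. Once I wash and resuspend, little should remain occupied. I also stain before fixation, so fixative cannot spoil the epitope first.

Internalisation is more plausible, especially with brefeldin A limiting replacement. But dimming only matters if cells cross my gate boundary. Losing a tenth of the responders would turn 30% into 27/97, or about 28%. To bring it down to 15%, I would have to lose roughly 60% of them. That seems unlikely for a well-resolved population and such a weak interaction, and comparing gate frequency and brightness with my no-target wells would expose it.

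I therefore expect a distinct KIR2DS1-positive, KIR2DL1-negative population, perhaps slightly dimmer after HLA-C*15 exposure, with about 30% CD107a-positive cells against HLA-C*15 and about 15% against the control. No-target wells should be low. IFN-γ and TNF-α will probably move in the same direction, though their percentages need not match CD107a. I can keep the staining plan as it is.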